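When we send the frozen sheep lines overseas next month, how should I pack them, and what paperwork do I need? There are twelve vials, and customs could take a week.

Use a liquid nitrogen dry shipper that holds for at least two weeks, ideally three. Dry ice is a fallback only if the courier replenishes it in customs.

1. Have the recipient apply for the import permit now, since sheep material is often restricted.
2. Check whether you need an export license or official veterinary certificate.
3. Prepare a customs invoice, transfer agreement, mycoplasma results and a declaration covering origin, noninfectious status and serum exposure. Confirm classification with the courier, as genetically modified lines may fall under UN3245.
4. Charge the shipper for 24 hours, pour off free liquid, and load the vials in secondary packaging with absorbent, an inventory and a temperature logger.
5. Ship on a Monday after a broker has checked the documents, and keep backups of every line.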